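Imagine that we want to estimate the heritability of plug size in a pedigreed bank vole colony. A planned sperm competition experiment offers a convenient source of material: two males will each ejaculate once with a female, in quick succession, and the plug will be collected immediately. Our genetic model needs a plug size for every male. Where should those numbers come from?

The usual move is to give the cervical piece to the first male and the rear piece to the second, but that puts part of a rival's output into the first male's phenotype. When a mixed plug splits, its cervical piece has protein from both animals, and its rear piece has only the second's. The deposits likely join and then tear somewhere other than where they met. Nor does an intact plug guarantee one owner. Expect around a quarter of all these plugs to be mixed, with the others belonging wholly to second males.

One sensible response is to feed one competitor carbon-13 lysine and examine both ends of each plug or piece by mass spectrometry. Where both males appear, enter both masses as missing.

Notice that this leaves our first males without a phenotype. Seminal vesicle mass can supply an index, provided it tracks plugs of known origin in our colony. So we will weigh plugs from single matings after at least seven days' rest, fit our heritability model to those, and analyse validated gland mass alongside them.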